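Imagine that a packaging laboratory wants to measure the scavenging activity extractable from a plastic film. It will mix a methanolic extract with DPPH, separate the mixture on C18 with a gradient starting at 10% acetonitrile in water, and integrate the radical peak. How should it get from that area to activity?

Measured radical equals starting radical minus sample consumption minus losses during the run. Water-rich, unbuffered C18 gradients convert DPPH to DPPH-H with pure reagents, a risk to check for extracts. Removing the sample isolates that loss, so inject DPPH alone under the gradient and isocratic 60% acetonitrile, without acetic acid. If the gradient gives less radical and more DPPH-H, find where their ratio plateaus across 0.5–2.5 mM. First try working above that onset, say 2.5 mM final for 2 mM, and recheck. Then calculate fractional inhibition as 1 − sample area/control area, using a same-gradient DPPH-only control.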